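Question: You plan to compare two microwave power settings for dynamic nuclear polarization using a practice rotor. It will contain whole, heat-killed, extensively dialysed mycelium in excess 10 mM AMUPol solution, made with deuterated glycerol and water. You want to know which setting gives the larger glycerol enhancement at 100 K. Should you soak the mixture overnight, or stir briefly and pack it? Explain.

Model answer: Destruction of the radical by cell metabolism is the obvious worry, but this mycelium is dead and dialysed.

Both options leave a reagent to seep into dense material by itself. That causes underestimates whenever the thing measured lies beyond the reagent's reach. Fungal walls can remain unenhanced after mixing of any length, probably because the radical cannot get close enough, which is why wall studies call for 10–15 minutes of grinding in the solution.

The walls may well stay unenhanced here too. However, the measured signal comes from glycerol, the very solvent in which the radical is dissolved. Access to the wall cannot decide which setting wins, and an overnight soak would only cost time.

Stir briefly, pack and cool the rotor. Record otherwise identical spectra with the microwaves off and at each power, and choose the setting with the larger glycerol on/off ratio.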